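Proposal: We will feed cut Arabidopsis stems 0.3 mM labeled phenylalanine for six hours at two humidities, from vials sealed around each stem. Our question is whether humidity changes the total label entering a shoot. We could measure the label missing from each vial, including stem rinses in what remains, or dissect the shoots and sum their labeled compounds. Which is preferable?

Review: Evaporation would be the usual objection, but the vials are sealed.

The first method measures by disappearance, which misleads when a total with several contributors is assigned to just one. Counting all the metal in peptide aggregates as bound similarly inflates binding, probably because salt accumulates there too.

Here the danger would lie in inferring the upper stem's free label. That runs 20 to 30 times below the level in the basal 2 cm, probably through basal consumption, which feeding appears to increase.

But you ask only how much enters, and label consumed at the base has still entered. Use the vials. Subtract the remaining label from the starting amount, and compare that difference between humidities.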